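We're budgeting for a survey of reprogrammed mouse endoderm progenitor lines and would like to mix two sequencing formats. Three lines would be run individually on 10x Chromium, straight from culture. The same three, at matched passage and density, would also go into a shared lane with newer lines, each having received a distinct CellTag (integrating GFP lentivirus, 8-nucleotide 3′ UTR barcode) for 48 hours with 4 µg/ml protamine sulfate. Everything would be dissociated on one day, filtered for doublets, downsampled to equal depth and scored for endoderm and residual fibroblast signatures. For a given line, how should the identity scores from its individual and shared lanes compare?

A cell destined for the shared lane first meets protamine and lentiviral particles. Over the following hours it takes up virus, reverse-transcribes and integrates the genome, and begins making GFP. It may mount a modest innate or stress response, and the question is whether that could alter its identity. To move the scores, tagging would have to shift many endoderm or fibroblast genes together. The vector carries no fate-determining factor, the protamine dose is routine, and the cell remains in its usual medium. Integration sites differ between cells, so their effects do not add up to a common shift. Two days of GFP expression is unlikely to displace an established reprogrammed state.

The cell is then dissociated, washed and held until loading. Its untagged counterpart has the same experience on the same day, although pooling may add a wait. Warm handling induces immediate-early genes within minutes, but most lineage transcripts turn over in hours. A brief wait on ice among cells of other lines gives little opportunity for signalling or differentiation. Ambient RNA from a fibroblast-rich neighbour could add a few collagen counts, but with healthy, washed suspensions this should be small beside the cell's own transcriptome.

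Finally, the cell counts towards its line only if its tag is detected. This could bias the average if tagging were sparse and strongly favoured either progenitors or residual fibroblasts. Both are susceptible to ordinarily pseudotyped lentivirus, so a large distortion is unlikely with efficient transduction, and the fraction of assigned cells will show how much room there is for one.

For each line, the individual and shared lanes should give closely matching endoderm and fibroblast scores, with overlapping distributions and no important systematic offset. The shared lane will supply fewer cells per line, making rare states less precisely measured. Mixing the formats is reasonable, and the three lines run both ways provide a suitable bridge.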